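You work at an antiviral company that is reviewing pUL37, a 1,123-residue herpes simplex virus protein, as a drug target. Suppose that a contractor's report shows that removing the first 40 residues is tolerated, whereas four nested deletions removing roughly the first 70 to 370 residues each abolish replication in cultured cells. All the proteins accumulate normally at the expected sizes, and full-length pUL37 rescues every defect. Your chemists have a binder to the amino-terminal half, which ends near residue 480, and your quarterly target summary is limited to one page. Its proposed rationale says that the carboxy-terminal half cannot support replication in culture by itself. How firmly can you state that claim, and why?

The recorded result is that four proteins lacking roughly 70 to 370 amino-terminal residues fail to support replication. The proposed claim concerns a different protein, lacking about 480. Even the largest tested deletion retains some 110 residues of the amino-terminal half, so the claim requires the assumption that removing more cannot restore function.

Several ordinary objections can be set aside. Normal accumulation at the expected sizes argues against poor expression or degradation. Rescue by full-length pUL37 makes unrelated viral mutations an unlikely cause. Tolerance of the 40-residue deletion shows that altering the terminus is not inherently fatal.

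Folding is not covered by those controls. Each lethal deletion ends inside the amino-terminal half and may leave part of a structural unit without its normal packing partners. Such a remnant could accumulate normally while aggregating, mislocalising the protein or obstructing the carboxy-terminal region. A clean cut at the domain boundary would remove that obstruction. Rescue argues against strong poisoning of the full-length protein, but says nothing about a remnant disabling the molecule to which it is attached. Nor are the four failures independent confirmations, because nested deletions can all share this one defect.

Two explanations therefore fit. The amino-terminal half may supply an essential activity, or it may be dispensable in culture yet harmful when broken. They predict opposite results for the isolated carboxy-terminal half. The distinction matters for the chemistry, since a binder to an intact domain need not reproduce the damage caused by truncating it.

The claim should be presented as an untested hypothesis, with a real risk of being wrong. The summary should read: "Deleting roughly 70 to 370 amino-terminal residues abolishes replication in culture despite normal protein accumulation. Whether the carboxy-terminal half suffices alone is unknown, because these constructs retain partial amino-terminal regions that could interfere with its function." Confidence is high in the deletion results, but insufficient to call the amino-terminal half essential.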